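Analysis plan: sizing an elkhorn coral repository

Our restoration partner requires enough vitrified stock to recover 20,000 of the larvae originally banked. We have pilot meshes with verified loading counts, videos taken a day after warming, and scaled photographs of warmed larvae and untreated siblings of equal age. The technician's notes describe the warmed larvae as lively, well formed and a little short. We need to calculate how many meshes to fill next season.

The words "a little short" matter, because a body at 70% of normal length holds only a third of the volume. Limited evidence suggests that vitrified larvae can split into normal-looking swimmers, so raw counts could leave the repository badly understocked. Before calculating mesh numbers, we will count only well-formed, directional swimmers and compare their volumes with the siblings', using V = (4/3)πb²c, where b is half the length and c half the width. If volumes are clearly reduced, 20,000 divided by swimmers per mesh gives only a minimum, and we will budget for possibly needing two to three times that many.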